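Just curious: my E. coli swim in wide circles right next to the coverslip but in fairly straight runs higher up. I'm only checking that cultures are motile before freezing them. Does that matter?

No, that's normal, and your cultures are motile. The cell body and flagellar bundle rotate in opposite directions, and the extra drag near the glass pushes them sideways in opposite senses, bending each run into a circle. Higher up the effect disappears, so you see ordinary runs.

Go ahead and freeze them as usual, in 15 to 25% glycerol at minus 80 °C. If a future culture looks sluggish, check it in mid to late exponential phase before discarding it, since swimming often drops off after overnight growth.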